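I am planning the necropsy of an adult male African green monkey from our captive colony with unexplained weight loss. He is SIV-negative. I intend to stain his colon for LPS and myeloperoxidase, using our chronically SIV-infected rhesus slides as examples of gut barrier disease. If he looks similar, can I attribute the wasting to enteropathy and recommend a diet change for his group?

That resemblance would not establish enteropathy. Healthy males in at least one green monkey colony stain as heavily as some infected rhesus, with largely continuous epithelium and nearly clean peripheral nodes.

Compare his lamina propria with that of healthy, uninfected colony mates, averaging percent positive area over 9–12 random 200× fields. Trace epithelial gaps with claudin-3, and stain colon and axillary node for LPS-core and E. coli. Weigh excess staining, gaps and spread together, without demanding all three. Meanwhile, hold the diet change and sample fully for other causes of wasting.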